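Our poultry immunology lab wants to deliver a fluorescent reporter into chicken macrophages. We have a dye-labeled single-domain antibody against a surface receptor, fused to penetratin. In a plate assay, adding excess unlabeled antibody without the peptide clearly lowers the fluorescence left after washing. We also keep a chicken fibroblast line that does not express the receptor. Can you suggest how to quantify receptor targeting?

Bring in the fibroblasts, and give them the competitor too. Probe-only fibroblast wells would show how much background exists, but not how much your competitor removes. Peptide-free antibody may displace some nonspecific binding, so the decrease on macrophages could exceed their true receptor binding.

Set up each cell type with probe alone and with probe plus competitor, holding cell amount, doses, timing and temperature constant. Remove autofluorescence and express readings relative to added probe. Then calculate:

Targeted signal = macrophage decrease − fibroblast decrease.

Divide by the uncompeted macrophage signal for the targeted share, including uncertainty from all four means. Check that labeled antibody without penetratin competes away almost entirely and scarcely stains fibroblasts. For warm incubations, separate surface and internal probe by cold acid washing.

Fibroblasts may have a different background, so a macrophage knockout would be better. If competed macrophages stay brighter than competed fibroblasts, titrate competitor on both and present a rough estimate.

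This approach extrapolates from limited radiotracer evidence and has not been validated. The fibroblast pair tests whether your probe is affected.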